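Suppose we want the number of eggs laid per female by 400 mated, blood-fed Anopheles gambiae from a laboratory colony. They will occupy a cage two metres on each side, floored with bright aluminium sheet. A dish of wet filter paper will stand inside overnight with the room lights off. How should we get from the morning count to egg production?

The standard calculation divides the dish count by 400, which assumes that every egg reaches the dish. In a large cage with reflective aluminium underfoot, these mosquitoes often leave eggs on the floor when the dish is unlit. It could be that laying spreads out without light to focus it on the dish, or that the metal invites laying under any lighting.

Let D be the eggs in the dish and F those on the floor. Taking these two places together, production is T = D + F, and the dish's share is s = D/(D + F). The standard calculation therefore returns sT/400 when we wanted T/400. A small D can come from a small T or a small s, and no amount of dish counting will separate them.

It follows that we must first look at F. Clean the floor so that any eggs belong to one night, collect in darkness as planned, and search the floor in the morning. Do this on two nights. If F is negligible, s is close to one and the original procedure stands.

If F is substantial, we want to raise s. Point a dim lamp at the dish for the whole dark period, provisionally at the lowest setting that makes the dish stand out. Eggs can be collected routinely this way, but nothing in the algebra promises how far s will move.

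So we measure that too. Alternate lit and unlit collection nights, holding the dish position fixed and cleaning the floor before each. Count D and F every morning. Compare s between conditions, since T changes from night to night and carries D with it.

For these 400 females, then, report (D + F)/400 whenever floor eggs are appreciable, and if s is higher under the lamp, light every collection in this cage and any cage compared with it.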